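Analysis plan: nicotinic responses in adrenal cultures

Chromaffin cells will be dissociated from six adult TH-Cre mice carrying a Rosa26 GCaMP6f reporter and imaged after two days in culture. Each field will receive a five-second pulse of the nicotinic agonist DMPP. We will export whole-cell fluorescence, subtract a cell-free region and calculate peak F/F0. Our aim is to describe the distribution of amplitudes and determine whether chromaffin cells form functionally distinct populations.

Amplitudes will first be plotted against background-subtracted F0, acquired at fixed settings. TH-Cre can label unevenly even with a Rosa26 reporter, and barely fluorescent cells can give ratios roughly sevenfold smaller. The proposed reason, still untested, is that autofluorescence A dilutes resting indicator fluorescence G, so a true fold change R reads as 1 + (R − 1) × G/(G + A).

We will then compare time to peak, half-width, noise and bleaching, and interpret small responses as follows.

1. Dim, noisy, bleaching cells with ordinary kinetics will be provisionally attributed to weak expression.
2. Bright cells will be examined for elevated resting calcium.
3. Cells with altered kinetics, or baselines matching those of strong responders, will prompt physiological tests.

GFP and tyrosine hydroxylase immunostaining will check expression and identity, and reporter-negative cells will provide an estimate of A.

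Counts, amplitudes and kinetics will be reported separately for cells with high and low basal fluorescence. We will neither pool their amplitudes nor infer reduced calcium entry in dim cells. If labeling is patchy across animals, we will evaluate Sox10-Cre for later cohorts.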